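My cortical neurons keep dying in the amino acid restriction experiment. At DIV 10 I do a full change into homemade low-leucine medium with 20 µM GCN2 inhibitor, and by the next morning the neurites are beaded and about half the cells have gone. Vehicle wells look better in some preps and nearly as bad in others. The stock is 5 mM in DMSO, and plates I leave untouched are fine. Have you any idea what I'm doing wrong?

The full medium change is the likeliest culprit, since vehicle wells suffer too. By DIV 10, neurons depend on conditioned medium and are becoming vulnerable to excitotoxicity. I'd tackle things in this order:

1. Make the change gentler. Use warm, CO2-equilibrated medium and never let the cells go dry. Three 50% exchanges leave 12.5% of the old medium, so count that leucine in your final concentration.
2. Check the recipe. Omit glutamate and aspartate, use fresh glutamine or GlutaMAX, and keep your usual magnesium and supplements. Match osmolality to the spent medium, since Neurobasal is much more dilute than DMEM-style recipes.
3. Lower the inhibitor. At 20 µM you risk off-target toxicity and add 0.4% DMSO. Try 0.3, 1 and 5 µM, all at 0.1% DMSO, and use the lowest dose that blocks ATF4 induction.

In one prep, compare untouched wells with full changes into their own medium, fresh regular medium, homemade medium with leucine restored, and low-leucine medium. The first condition showing damage implicates handling, fresh medium, your recipe or restriction, respectively. Separately, add drug or DMSO to unchanged wells.

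If fresh medium is the problem, dialyse conditioned medium against your low-leucine recipe, or harvest at four to six hours. Death that persists only with low leucine plus low-dose inhibitor may be real GCN2 dependence.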